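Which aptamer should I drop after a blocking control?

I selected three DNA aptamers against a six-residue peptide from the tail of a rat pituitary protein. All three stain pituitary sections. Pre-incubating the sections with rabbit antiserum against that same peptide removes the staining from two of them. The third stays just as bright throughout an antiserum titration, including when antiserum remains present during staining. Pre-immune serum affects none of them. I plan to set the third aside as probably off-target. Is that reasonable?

Best answer: Blocking results arise because antibodies occupy a site on the target and deny the aptamer access to it. Staining that survives an effective block comes either from an uncovered part of the target or from another molecule.

The first explanation matters when the peptide has room for two epitopes. A linear epitope may span only seven or eight residues, so antiserum against a 14-residue peptide can cover one end and leave the other free. In that case you would test whether the aptamer binds antibody-captured peptide before rejecting it.

Your peptide has only six residues, which is about one epitope at most. A bound antibody leaves no realistic room on it for an aptamer. The two blocked aptamers show that the antiserum reaches this site in your sections, the titration argues against a shortage of antibody, and the pre-immune control argues against a general serum effect.

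Your reading is therefore reasonable. Record the third aptamer as probably off-target and continue validating the other two, ideally on knockout tissue.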